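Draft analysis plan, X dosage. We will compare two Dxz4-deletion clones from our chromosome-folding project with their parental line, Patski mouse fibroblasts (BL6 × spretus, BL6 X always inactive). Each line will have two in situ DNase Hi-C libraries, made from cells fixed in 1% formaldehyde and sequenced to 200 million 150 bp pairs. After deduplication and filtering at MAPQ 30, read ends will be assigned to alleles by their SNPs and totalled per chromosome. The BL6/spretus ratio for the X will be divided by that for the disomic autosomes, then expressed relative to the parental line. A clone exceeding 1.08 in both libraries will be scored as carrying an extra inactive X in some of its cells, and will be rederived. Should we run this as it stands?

Your threshold is a small one. Starting from one copy of each X, an extra inactive X in 8% of cells gives 1.08, so anything else that shifts allelic recovery by that much could condemn a clone.

Counting noise should not do it, since 200 million pairs and the dense SNPs between these strains will give very many informative X reads. Mapping bias towards BL6 is real, but it should largely cancel against the autosomes and the parental line. You have restricted the denominator to disomic autosomes, which handles aneuploidy there, and the deletion itself removes too little mappable sequence to matter.

That leaves the assumption that each copy of the inactive X yields reads equally well in parent and clones. These reads come from DNase cutting and ligation within fixed chromatin, so their yield depends on accessibility and packing as well as copy number. The parental normalisation cancels the inactive X's usual difference in recovery only if that difference stays constant. Yet Dxz4 is the hinge between its two superdomains, and deleting it reorganises that very chromosome. Because the BL6 X is always the inactive one, any resulting change in recovery falls directly on your numerator, with nothing on the autosomes to correct it.

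I can't say that unfolding will raise the yield by 8%, but nothing in the plan excludes it. Requiring both libraries to agree doesn't help, because a structural effect would reproduce, potentially in both clones. You would risk discarding good clones for showing the phenotype you made them to study, then seeing the same thing after rederivation.

I am confident this ratio cannot establish a gain on its own. Keep the Hi-C for folding, but score dosage by sequencing purified genomic DNA from the parent and both clones at the passages used for Hi-C. Apply the same allelic normalisation to those reads, and rederive only if the excess appears there.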